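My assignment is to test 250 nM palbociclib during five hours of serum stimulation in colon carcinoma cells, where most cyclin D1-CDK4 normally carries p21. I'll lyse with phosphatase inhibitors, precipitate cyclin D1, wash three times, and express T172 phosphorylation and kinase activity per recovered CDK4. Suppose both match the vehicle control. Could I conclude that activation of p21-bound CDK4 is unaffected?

Unequal bead recovery is the usual worry, but expressing everything per recovered CDK4 takes care of that.

What bothers me more is using a mixture as a proxy for its largest component, when I know the proportions only before treatment. A drug can change who binds whom. The same antibody then samples a different population, and a loss in one component can be concealed by signal from another.

My cyclin antibody takes CDK4 with or without p21. After palbociclib, the phosphorylated, active kinase is probably in the p21-free portion, and washing should remove the inhibitor that restrained it. I could therefore call p21-bound CDK4 unaffected when its activation had dropped.

The answer is no. At a dose that suppresses cellular pRb phosphorylation, cyclin D1 precipitates keep their T172 phosphorylation and activity, while p21 precipitates lose both, although the evidence is qualitative and from one line. Neither can substitute for the other. I'll divide each lysate among cyclin D1, cyclin D3 and p21 antibodies, measure both readouts in each, and report recovered CDK4, cyclin and p21. Whether the drug worked in the cells I'll judge from phospho-T826 over total pRb in whole lysate.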